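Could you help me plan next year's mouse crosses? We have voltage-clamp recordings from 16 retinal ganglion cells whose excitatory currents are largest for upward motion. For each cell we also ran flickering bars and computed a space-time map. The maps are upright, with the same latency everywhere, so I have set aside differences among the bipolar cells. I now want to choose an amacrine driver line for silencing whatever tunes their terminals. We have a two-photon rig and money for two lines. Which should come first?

Hold the order, because bipolar differences remain a candidate. Untuned inputs with identical kinetics can generate nearly as much selectivity as a timing gradient if their size, orientation or surround varies. Every bar drives many overlapping inputs, so your summed currents can conceal those differences. This comes from models, so test it in your cells.

1. Image glutamate across the dendrites, using regions small enough to separate terminals.
2. Show independent black or white 20 µm bars perpendicular to the preferred axis until split-half maps agree. Add other orientations to measure elongation.
3. Extract each terminal's kinetics, width at half maximum, long axis and surround.
4. Regress each against position along the preferred axis, grouping by cell and mouse. Look for fields that enlarge, or turn parallel to motion, toward the exit side.
5. Sum the fitted inputs and predict held-out motion responses at several speeds. Equalize one property at a time to see how much selectivity it supplies.

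Also test each terminal with moving bars. Direction-tuned terminals would support your silencing plan. If untuned terminals explain the current, choose lines that target the responsible gradient.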